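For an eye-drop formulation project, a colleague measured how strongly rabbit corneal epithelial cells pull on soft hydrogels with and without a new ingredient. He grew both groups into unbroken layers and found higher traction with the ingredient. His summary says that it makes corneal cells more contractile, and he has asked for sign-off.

Repeat the comparison at about 80% coverage and full closure together before signing off. Controls may shed over half their traction on closing, so unchanged treated cells could appear stronger afterward yet weaker beforehand. This is only a possibility for corneal cells until checked.

Set coverage through seeding, with equal culture and exposure times. Across three or more independent runs, estimate how ln(treated traction/control traction) changes between coverages, including a confidence interval. Then inspect both absolute curves. If only controls fall, describe the ingredient as preventing that fall.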